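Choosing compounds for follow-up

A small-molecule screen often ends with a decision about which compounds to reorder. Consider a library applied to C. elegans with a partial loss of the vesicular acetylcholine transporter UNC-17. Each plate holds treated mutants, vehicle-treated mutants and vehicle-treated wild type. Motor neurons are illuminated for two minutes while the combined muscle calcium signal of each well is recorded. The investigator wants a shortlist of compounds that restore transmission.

Rescue can be measured only on a feature that distinguishes mutant from wild type. Peak amplitude may offer no such gap, since greater muscle excitability appears to mask even severe loading defects. Selecting for taller peaks could therefore miss real rescue. The useful difference is that the mutant's response dies away earlier.

After removing the blue-light offset, express each trace as a fraction of its own peak change. Define F as the mean of this fraction over a late period. Begin with 90–120 seconds, choose the period that best separates pilot controls relative to their variability, and hold it constant. Once vehicle mutants are confirmed to score below wild type, calculate:

Rescue = (F of treated mutant − F of vehicle mutant)/(F of vehicle wild type − F of vehicle mutant).

Zero means no improvement, and one means wild-type endurance. Reorder compounds that repeatedly raise F beyond vehicle scatter, for instance by three standard deviations. Set aside wells with weak or late peaks, which can imitate recovery. Both the index and the threshold are untested proposals and need checking on fresh control plates.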